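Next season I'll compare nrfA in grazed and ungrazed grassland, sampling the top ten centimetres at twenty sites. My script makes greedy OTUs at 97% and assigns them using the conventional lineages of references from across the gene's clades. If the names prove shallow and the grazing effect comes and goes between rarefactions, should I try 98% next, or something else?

Your script assumes that similar genes come from similarly named organisms. Where gene history breaks that rule, the best matches disagree about the name, and the classifier probably retreats to the one rank they share.

For nrfA, plain lineages often yield just Bacteria, and a tighter OTU threshold would leave the conflicting reference labels in place. Greedy clustering can add its own blur, probably by sweeping distinct sequences into large OTUs. Together they could make a real grazing response seem both anonymous and unreliable.

Don't count on 98%, which can multiply the OTUs without steadying the test. Use OptiClust at 97%, and repeat PERMANOVA on the full table over about ten rarefactions. For the names, assign every reference copy to its gene clade and prefix all ranks, from `CladeX_Bacteria` to `CladeX_Genus`, so that matches can agree on a clade. Start at a bootstrap cutoff of 50, and use held-out references to check the errors.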